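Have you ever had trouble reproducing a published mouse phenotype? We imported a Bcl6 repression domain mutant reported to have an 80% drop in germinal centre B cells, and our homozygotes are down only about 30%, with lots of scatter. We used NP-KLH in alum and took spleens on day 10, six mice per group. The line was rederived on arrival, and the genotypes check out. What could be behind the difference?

My first suspect is a difference in immunisation or timing, which often shifts germinal centre phenotypes. Sheep red cells and NP-KLH can give different effect sizes, and a maintenance defect may look mild on day 10. Get the authors' exact protocol and gating.

The scatter also suggests uneven alum dosing, and with six mice your estimate is loose. Mix the suspension between injections, and repeat with eight to ten sex-matched littermates per group on days 7 and 14, including unimmunised controls. Count NP-binding Fas-positive GL7-positive B cells per spleen, since background germinal centres can mask a defect.

If the gap persists, consider microbiota changed by rederivation, or genetic background. A SNP panel checks the latter, and comparing with mice from the originating colony is the fallback. If the published mice were mutant over null, match that genotype and compare BCL6 levels by intracellular flow. BCL6 represses its own gene, so homozygotes might overproduce the weakened protein and partly compensate.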